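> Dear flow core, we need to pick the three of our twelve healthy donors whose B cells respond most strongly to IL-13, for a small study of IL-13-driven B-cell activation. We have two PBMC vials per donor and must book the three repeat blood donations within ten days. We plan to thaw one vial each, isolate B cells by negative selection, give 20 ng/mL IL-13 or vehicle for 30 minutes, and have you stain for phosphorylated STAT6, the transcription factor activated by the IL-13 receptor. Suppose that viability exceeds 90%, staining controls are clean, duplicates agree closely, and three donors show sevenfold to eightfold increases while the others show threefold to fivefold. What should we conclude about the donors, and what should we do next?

Three donors stand clearly apart, and it is tempting to book them. Could the gap be technical? High viability, clean controls and close duplicates make dying cells or pipetting noise unlikely. A low vehicle signal could inflate a ratio, although the existing data would reveal that. I can provisionally accept that these three samples have the largest early STAT6 response.

But the study is about B-cell activation, which develops over a day or more. Does more phosphorylation at 30 minutes mean more activation later? STAT6 is needed for much of the response, so absent signalling would be informative. Here, though, everyone responds at least threefold, at a dose I would expect to be near saturation. That may already be enough to drive the target genes fully. The eventual output also depends on how long signalling lasts, on SOCS feedback and on the state of those genes, none of which this snapshot measures. A fourfold donor could plausibly outperform an eightfold one.

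I also know that naive and memory B cells differ in IL-13 receptor expression, and their proportions vary between people. That might explain some of the gap, but it would still be a real property of each donor's total B cells, so I would not redesign around it.

The risk that survives is choosing donors on a signal whose ranking may not carry over to activation. Repeating the phosphorylation stain would spend the last vials without addressing that. Could a direct test fit instead? CD23 induction is a well-known B-cell response to IL-13, needs few cells and can be read at about 48 hours, comfortably inside ten days. Testing only the leading three would not reveal whether anyone else beats them.

I am confident that all twelve donors signal, but unsure that these three activate most strongly. I would thaw the second vial from all twelve, culture the isolated B cells with IL-13 or vehicle for 48 hours, and measure the study's activation endpoint, using CD23 on live cells if none is fixed. Then I would book the top three from that ranking.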